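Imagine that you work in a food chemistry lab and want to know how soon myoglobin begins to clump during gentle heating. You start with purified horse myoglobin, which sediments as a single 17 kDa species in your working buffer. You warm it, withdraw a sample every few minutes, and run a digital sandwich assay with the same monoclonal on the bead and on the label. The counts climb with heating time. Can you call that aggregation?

These counts arise when a particle offers two copies of an epitope, one to be caught and another to be labelled. With a protein like p53, native dimers and tetramers can qualify too, so you would test an unfolding-specific detector on real cases and controls. But our starting myoglobin sediments as one chain. It has no native assemblies to confuse us, so yes, read the rise as aggregation. Keep your antibody, subtract the blank, stay within the assay's working range, and find when replicate counts first clearly exceed those of unheated protein.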